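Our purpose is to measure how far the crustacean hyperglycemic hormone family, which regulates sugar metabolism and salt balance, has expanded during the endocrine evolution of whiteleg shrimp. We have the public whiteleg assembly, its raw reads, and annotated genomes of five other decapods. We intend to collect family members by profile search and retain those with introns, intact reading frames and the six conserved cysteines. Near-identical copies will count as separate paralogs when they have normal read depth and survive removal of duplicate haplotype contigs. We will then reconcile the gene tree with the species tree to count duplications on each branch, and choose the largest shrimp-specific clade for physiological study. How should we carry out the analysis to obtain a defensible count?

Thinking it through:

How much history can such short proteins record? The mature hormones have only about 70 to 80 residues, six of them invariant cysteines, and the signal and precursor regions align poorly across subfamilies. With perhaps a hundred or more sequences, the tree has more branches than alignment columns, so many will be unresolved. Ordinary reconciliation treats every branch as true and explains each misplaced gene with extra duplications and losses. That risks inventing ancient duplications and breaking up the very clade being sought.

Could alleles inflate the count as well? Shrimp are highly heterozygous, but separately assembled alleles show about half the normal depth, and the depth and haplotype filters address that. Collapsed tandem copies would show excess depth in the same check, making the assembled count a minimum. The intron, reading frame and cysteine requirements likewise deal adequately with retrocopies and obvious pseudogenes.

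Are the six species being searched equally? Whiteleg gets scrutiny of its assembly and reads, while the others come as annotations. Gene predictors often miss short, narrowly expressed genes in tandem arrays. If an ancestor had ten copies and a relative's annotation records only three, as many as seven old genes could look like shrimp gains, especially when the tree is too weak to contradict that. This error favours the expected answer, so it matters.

What, though, was duplicated to make the near-identical copies? Normal depth shows that they exist, but says nothing about how far each repeated stretch extends. A gene riding inside a larger mobile DNA element would keep its introns and cysteines, pass every filter, and form just the tight shrimp-specific clade being sought.

The identity of any such carrier cannot be reasoned out; it had to be found experimentally. Whiteleg shrimp carries multiple copies of an endogenous nimavirus, roughly 300 kb long, whose host-like genes include this hormone family. It may account for much of one apparent expansion, although the evidence rests on a single assembly.

Before counting, I would align the candidates' flanks outward until similarity ends, search the shared unit for viral genes, and compare its copy number with theirs. Copies inside it would be tallied separately and excluded from reconciliation and physiology, with ambiguous fragments left unresolved. I would also search all six assemblies identically and reconcile across bootstrap trees. I would trust the resulting host count more than the duplication dates.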